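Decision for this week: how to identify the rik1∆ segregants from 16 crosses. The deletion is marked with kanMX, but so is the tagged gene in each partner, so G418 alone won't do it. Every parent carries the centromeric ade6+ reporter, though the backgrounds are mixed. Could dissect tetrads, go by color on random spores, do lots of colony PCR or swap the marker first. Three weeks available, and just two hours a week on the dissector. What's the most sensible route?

Use random spores, pick by color and confirm a few by colony PCR. Loss of rik1 abolishes centromeric silencing, so color does most of the sorting without the dissector.

Mate on SPA or ME for three days at 25°C, digest overnight in about 0.5% glusulase, and check that no vegetative cells remain. Plate roughly 200 and 1,000 spores per cross on low adenine YE, since rik1∆ crosses can have poor viability. After four or five days at 30°C, patch eight to twelve pale colonies, including pink and small ones, and check them on G418.

Test eight per cross by PCR for a rik1∆ junction and the tag, using a locus-specific primer in each pair because the cassettes share sequence. About half should carry the tag if it is unlinked. Restreak two positives and confirm that rik1+ is absent. This takes about two weeks.

Streak all parents on low adenine now. Different endogenous ade6 alleles shift the shade: rik1∆ may be nearly white with ade6-M210 but pink with ade6-DN/N. That difference varies between labs, so check which shades your first PCR positives have. Some tags also weaken silencing themselves. If a partner is already pale, screen about 24 G418-resistant colonies by PCR, or spend your dissector hours there. In tetrads segregating 2:2 for resistance, both resistant spores are doubles.

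Swapping to natMX would consume too much of your three weeks, but is worth doing alongside if you'll cross this deletion again.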